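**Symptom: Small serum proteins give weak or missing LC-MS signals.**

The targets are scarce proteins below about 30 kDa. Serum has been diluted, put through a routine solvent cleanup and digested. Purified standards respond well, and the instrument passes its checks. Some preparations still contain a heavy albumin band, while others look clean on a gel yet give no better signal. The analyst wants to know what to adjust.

**Likely cause.** Look first at what the serum was diluted in. PBS and phosphate lower the acetonitrile concentration at which small proteins become insoluble, so the targets are discarded with the albumin. Assume that other buffers may do likewise until you have checked them. Water leaves an interval, around 60–65% acetonitrile, in which the two groups separate.

**Fixes to avoid.** Retreating to 50% solvent leaves albumin incompletely precipitated. Going up to 80% brings no further depletion. Adding urea to free bound targets may keep albumin in the liquid, and acetonitrile causes partial unfolding without it.

**Remedy.** Scale these volumes together as needed.

1. Dilute 50 µL of serum with 50 µL of pure water and nothing else.
2. Mix in 150 µL of acetonitrile to reach 60%.
3. Place the tube in a sonicating bath at 20 °C for 10 minutes.
4. Spin at 12,000 × g for 10 minutes.
5. Move the supernatant to a fresh tube and vacuum-dry it.

Most abundant proteins should fall by around nine-tenths or more.

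**Verification.** The salt effect is not well quantified, and the serum's own salt can shift the interval, so confirm it at the dilution you will use.

1. Prepare 45, 50, 55, 60, 65 and 70% mixtures. Multiply the combined serum and water volume by f/(1 − f) to find the acetonitrile needed for fraction f.
2. Run both pellets and supernatants on a stained gel, and immunoblot for each target. A clean gel alone cannot expose target loss.
3. Keep the lowest percentage that removes albumin without removing targets. If all fail, increase the water before reducing the percentage.
4. Determine recovery by comparing intact protein added to the starting serum with the same amount added to finished supernatant. Labelled peptides introduced afterwards miss this loss.
5. Assess precision for each target separately, since individual results may vary by about a third and agree only moderately with ELISA.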